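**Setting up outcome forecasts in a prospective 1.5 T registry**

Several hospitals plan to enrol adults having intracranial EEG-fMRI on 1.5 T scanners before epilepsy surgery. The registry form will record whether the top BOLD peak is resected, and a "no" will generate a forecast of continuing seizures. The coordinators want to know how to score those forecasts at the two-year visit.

**Likely problem:** A "no" covers two different situations. In retrospective 3 T work, outcomes are generally poor when no significant cluster is resected, but frequently good when a lesser one is. The same could produce false alarms at 1.5 T.

**Fix:** Add a field asking whether any other cluster was removed. Add another for a top cluster that overlaps the cavity with its peak outside but within 2 cm. Tally these two partial categories separately as indeterminate.

Threshold positive responses at z > 3.1 and cluster P < 0.01. Accept maps meeting 0.0813·z1 + 0.6135·(z1 − z2) > 1, where z1 and z2 are the two strongest clusters' peaks. Run Fisher's exact test on Engel I–II versus III–IV, using only peak-removed and no-cluster-removed maps.

**Check:** Labs report differing results, and this design and field strength need their own validation. Have each hospital tabulate both kinds of "no", with one row per patient and the resection size.

**Decision:** Amend the form before enrolment, and withhold forecasts from clinicians until enough complete misses confirm the warning.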